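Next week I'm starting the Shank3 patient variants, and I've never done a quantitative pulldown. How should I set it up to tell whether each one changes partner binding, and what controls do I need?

I'd compare GFP-tagged wild-type and variants side by side in HEK293T cells, measuring partner recovered per unit of bait.

1. Choose partners by domain, such as SHARPIN for the ankyrin repeats, GKAP for PDZ, or Homer for the proline-rich region.
2. Express the partner separately and split one lysate across all baits, so inputs match.
3. Capture baits on GFP nanobody beads, add partner for two hours at 4°C, and wash three times in 150 mM NaCl with 0.5% Triton.
4. Include GFP alone, a known binding-dead mutant and a partner that binds elsewhere.
5. Quantify unsaturated fluorescent blots from at least three independent transfections, relative to wild-type. Fold changes are unreliable if wild-type is near background.

Titrate the partner against wild-type first and work below saturation, since excess hides modest defects. Check pellets too, because poorly soluble Shank3 may require domain fragments. The SPN domain folds against the ankyrin repeats, so variants there may increase binding by unmasking them, which you can check against a construct lacking SPN.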